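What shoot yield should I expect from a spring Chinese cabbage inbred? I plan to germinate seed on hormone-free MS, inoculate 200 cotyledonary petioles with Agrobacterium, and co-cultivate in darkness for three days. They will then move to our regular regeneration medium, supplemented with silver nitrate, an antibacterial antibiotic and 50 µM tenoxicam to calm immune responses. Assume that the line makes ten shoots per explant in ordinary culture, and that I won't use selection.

Your forecast starts from unstressed performance and relies on a remedy delivered after the stress. Blocking a response late need not undo what it has already set in motion, and a baseline measured without the stress says little about recovery from it.

Your petioles will spend three days with bacteria before seeing any tenoxicam. Infection typically cuts regeneration by 30–70%, so budget for about three to seven shoots per explant, with nothing added for the drug. Counting on 2,000 shoots would leave you well short, and only some of those you get will be transgenic.

You can improve the outlook by changing which plates contain tenoxicam. In Chinese cabbage it brings no benefit in shoot induction medium, or in co-cultivation medium either. Sow the seed on 50 µM instead, and use none after excision. This raises total shoots by roughly 40% over infected, untreated explants, so five might become seven. The probable explanation is that defences are subdued before contact. Treat the figure as provisional and run a solvent control.

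Your regular medium may also be short of auxin, because the NAA optimum rises after infection. Compare its present concentration with several higher ones on inoculated explants, leaving cytokinin alone, and base your final forecast on the best count at 25–30 days.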